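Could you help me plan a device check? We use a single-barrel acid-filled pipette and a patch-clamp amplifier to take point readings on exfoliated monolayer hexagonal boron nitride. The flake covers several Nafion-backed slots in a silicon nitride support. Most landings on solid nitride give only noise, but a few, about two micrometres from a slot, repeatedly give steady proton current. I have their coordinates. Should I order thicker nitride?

The usual response is to blame the nitride, but intact supports can give such readings. Protons can cross the monolayer into the cavity beneath a wrinkle and follow it to Nafion, probably through trapped water. Evidence for this route is limited, so check your device.

Image the coated sample by atomic force microscopy, including neighbouring slots, and overlay your coordinates. Active points on ridges reaching any slot support real transport. Investigate leakage or damage where that connection is missing. Take your blank from flat supported spots away from wrinkles and slot edges.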